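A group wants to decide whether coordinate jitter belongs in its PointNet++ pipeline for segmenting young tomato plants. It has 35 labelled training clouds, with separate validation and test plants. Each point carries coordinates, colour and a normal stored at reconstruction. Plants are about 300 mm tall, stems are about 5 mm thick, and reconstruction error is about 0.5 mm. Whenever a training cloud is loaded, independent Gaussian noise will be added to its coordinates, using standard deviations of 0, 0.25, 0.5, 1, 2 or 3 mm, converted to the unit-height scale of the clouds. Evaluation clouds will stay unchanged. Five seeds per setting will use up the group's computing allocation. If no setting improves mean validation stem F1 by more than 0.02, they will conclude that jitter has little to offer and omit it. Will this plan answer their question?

With separate evaluation plants, unchanged evaluation clouds and noise converted to the right scale, I see no leakage or units problem. Five seeds give limited precision around a gain of 0.02, but their spread will be visible, and a substantial benefit should show across neighbouring settings. A negative answer depends more on whether those settings reach far enough.

Stopping at 3 mm has a physical rationale. It is six times the reconstruction error and exceeds the stem radius, so it should smear a stem's cylindrical surface. But how much of the network's evidence for a stem does that disturb? Every point keeps its colour and its stored normal, which was computed before any noise was added. Even a badly displaced point still reports the orientation of the clean surface. Stem thickness therefore need not set the limit on useful jitter.

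At the scale of the plant, 3 mm is only 1% of the height. PointNet++ pools over progressively larger neighbourhoods, and the coarser ones will barely change. With just 35 training plants, jitter might help mainly by preventing the network from memorizing particular arrangements of points and pushing it towards colour and normals. That could take displacements of a centimetre or more. All six planned settings could then score alike, and the group would reject jitter without having reached the useful range, with no computing left to extend it.

I can't say that stronger jitter will help, since the mismatch with clean evaluation clouds must eventually hurt. But a sweep that continues until performance falls supports omission much better than one that ends while it is flat. The price is coarser coverage of small values, which I accept because the two smallest do not exceed the existing reconstruction error.

I would spend the same thirty runs on 0, 1, 3, 10, 20 and 40 mm. If none gains more than 0.02 and the largest settings do harm, I would omit jitter with reasonable confidence.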